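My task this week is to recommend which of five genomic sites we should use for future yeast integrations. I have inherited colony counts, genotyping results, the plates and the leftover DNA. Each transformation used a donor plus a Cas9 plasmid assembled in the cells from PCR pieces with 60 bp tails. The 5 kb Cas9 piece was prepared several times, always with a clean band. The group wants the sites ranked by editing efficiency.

Before ranking edited colonies over total colonies, I need to know that the cells received Cas9. A long amplicon can look normal yet lack terminal homology, and the marker and origin can circularize without it. A poor preparation could therefore masquerade as a poor site.

I'll dilute the purified leftovers and re-amplify them with 20-mers matching the outer edges of the overlaps, since the tailed primers would conceal any loss. Water will be my negative control and a verified assembly my positive. A fragment that fails beside a working positive is suspect, although passing only establishes that some copies are complete. I'll also check every plasmid junction in unedited colonies for repeated dropout of one piece.

Anything that fails gets remade from source template with a different polymerase, probably PrimeSTAR GXL, and checked again. I can tolerate slightly worse fidelity. This explanation has only limited support, so I'll see whether editing actually improves. If the preparations were faulty, I'll repeat all five sites with one passing batch and rank those results.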